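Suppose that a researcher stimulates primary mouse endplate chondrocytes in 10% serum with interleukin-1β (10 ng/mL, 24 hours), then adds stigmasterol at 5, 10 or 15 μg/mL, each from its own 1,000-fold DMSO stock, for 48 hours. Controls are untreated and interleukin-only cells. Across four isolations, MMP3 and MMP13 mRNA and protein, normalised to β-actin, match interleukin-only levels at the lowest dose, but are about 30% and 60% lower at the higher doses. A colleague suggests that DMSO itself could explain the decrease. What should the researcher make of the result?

The obvious reading is that stigmasterol lowers MMP3 and MMP13 in interleukin-stimulated chondrocytes in a dose-dependent way, with mRNA and protein agreeing across four isolations.

DMSO can affect inflammatory gene expression, and neither control contains it, so the colleague's question is reasonable. For solvent to produce this pattern, however, the higher doses would need to deliver more of it, as they would if increasing volumes came from a single stock. Here each dose comes from its own 1,000-fold stock, so every stigmasterol well contains the same 0.1% DMSO, a level that cultured cells generally tolerate well.

If that much DMSO suppressed the two enzymes, they would also have fallen at 5 μg/mL, yet those cells match the interleukin-only control. A hidden solvent effect would have to be cancelled almost exactly by the lowest dose, and even then it could not explain the differences among three groups with identical solvent exposure. An interleukin-plus-DMSO group would be the conventional comparator, but the lowest dose already answers this particular objection.

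The straightforward reading therefore holds. Under these conditions, stigmasterol has no detectable effect at 5 μg/mL and reduces MMP3 and MMP13 expression by about 30% at 10 μg/mL and 60% at 15 μg/mL, and DMSO does not explain the decrease.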